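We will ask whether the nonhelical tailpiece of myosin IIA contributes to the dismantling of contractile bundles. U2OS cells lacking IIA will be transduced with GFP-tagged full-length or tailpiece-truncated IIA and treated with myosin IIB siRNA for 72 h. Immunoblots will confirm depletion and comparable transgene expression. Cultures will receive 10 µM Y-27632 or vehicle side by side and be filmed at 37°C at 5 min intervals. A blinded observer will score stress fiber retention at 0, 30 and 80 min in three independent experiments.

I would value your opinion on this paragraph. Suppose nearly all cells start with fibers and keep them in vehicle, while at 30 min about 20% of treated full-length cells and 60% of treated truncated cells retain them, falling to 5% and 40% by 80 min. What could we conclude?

My first question is what differs between the two lines besides the tailpiece. They share a background, a tag and IIB depletion, with expression checked, and the vehicle films show that neither loses fibers simply from being imaged. The comparison does assume that Y-27632 delivers the same stimulus to both. If the truncated cells kept more light-chain phosphorylation, their fibers could persist without any defect in disassembly itself.

Would that assumption really fail? The drug acts on ROCK, the cultures receive the same standard, effective dose side by side, and the regulatory light chain sits at the myosin neck, far from the deletion. Denser filaments might conceivably hinder phosphatase access, but the protection would have to be large and lasting, since twice as many truncated cells retain fibers at 80 min as full-length cells do at 30 min. I see little reason to expect that, and such protection would itself be a consequence of losing the tailpiece. A phospho-light-chain blot could refine the mechanism, but the conclusion does not depend on it.

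I also wonder about the starting point. Tailpiece loss can favor myosin assembly, so two cells scored as having fibers may begin with different amounts of myosin in them, and thicker bundles could take longer to disappear. That could plausibly contribute, and the time-zero images would show it. However, it would still mean that the tailpiece keeps bundles readily dismantled, so it only limits claims about the rate at which individual molecules leave.

I would conclude that the tailpiece promotes efficient stress fiber disassembly after ROCK inhibition in these IIB-depleted cells. Retention is 35 to 40 percentage points higher without it at both times. The fall from 60% to 40% shows that dismantling is impaired but still occurs. The design supports that claim, while leaving open whether the tailpiece acts through its phosphorylation, filament packing or a binding partner.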